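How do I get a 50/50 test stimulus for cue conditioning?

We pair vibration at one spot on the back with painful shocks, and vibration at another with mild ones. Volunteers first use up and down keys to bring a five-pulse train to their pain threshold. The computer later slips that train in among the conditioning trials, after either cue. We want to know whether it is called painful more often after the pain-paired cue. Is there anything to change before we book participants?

Your volunteers choose the current themselves, but receive the test shocks passively. Expect those to hurt more, probably because control and predictability are gone and the painful trials sensitize. Even with a below-threshold setting and a cut to three pulses, roughly three quarters can be called painful.

Use a scale from −50 (nothing felt) through 0 (pain threshold) to +50 (worst imaginable pain). With a neutral vibration present, have people set five pulses (0.5 ms each, 5 ms apart) to −5 or lower. At that current, give one pulse for mild trials, seven for painful trials and at most three for tests.

Above all, pilot the real, unpredictable sequence. About half the test ratings, averaged across cues, should exceed zero. If too many do, try two pulses or a target of −10. Neither fix is validated, so pilot again and confirm that seven pulses still hurt.

Recalibrate between blocks for drift, but keep watching ratings, since each self-adjustment carries the same bias. Give both cues identical test trains, and measure conditioning as each person's difference between cues.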